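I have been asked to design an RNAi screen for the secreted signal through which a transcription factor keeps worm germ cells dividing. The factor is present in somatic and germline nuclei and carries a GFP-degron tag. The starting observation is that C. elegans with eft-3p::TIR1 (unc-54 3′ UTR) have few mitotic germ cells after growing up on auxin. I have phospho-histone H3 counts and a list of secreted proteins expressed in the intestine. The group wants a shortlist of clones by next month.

Before choosing clones, I need to know that there is a signal to find. The whole screen assumes that the factor was lost only from the soma. But eft-3p::TIR1 can also remove much of a target from germ cells. If that explains the low counts, I could spend months screening the wrong tissue. This concern comes from one protein under long exposure, and other groups have had mixed results, so I'll check it rather than assume either answer.

My first and most important job is to measure the factor in germ cells at our auxin dose, exposure time and scoring stage. I'll use a red germline marker to pick the middle plane of each gonad, then average GFP in about three distal regions.

I need two more strains for the arithmetic. Worms with driver and marker but no tag give background, and tagged worms without TIR1 give the reference. The fraction left is (test − background)/(reference − background). I'll also measure every driver off auxin, because both eft-3p and sun-1p can cause partial degradation unprompted.

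Then I'll count mitoses after germline depletion with sun-1p::TIR1. If they fall, the factor has a job inside germ cells. If they hold up despite depletion at least as deep as with eft-3p, germline loss isn't enough. Seeing the factor in germline nuclei settles neither case.

In parallel, I'll try ges-1p::TIR1 in the intestine and lim-7p::TIR1 in the sheath, confirming that each leaves germline GFP intact. These may touch other somatic cells, so I'll look at that too. Germline-restricted versus whole-animal RNAi will be my independent check.

If intestinal depletion lowers mitoses with germline protein preserved, I'll order from the existing list. If only sheath depletion does, I need a sheath list. If only germline depletion does, I'll propose looking for targets within germ cells. Until then, the shortlist is provisional.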